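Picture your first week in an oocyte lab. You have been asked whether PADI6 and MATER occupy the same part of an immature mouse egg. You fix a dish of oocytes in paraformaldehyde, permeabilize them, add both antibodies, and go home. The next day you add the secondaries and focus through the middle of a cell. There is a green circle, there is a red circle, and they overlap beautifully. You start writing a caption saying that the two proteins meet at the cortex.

Now, which step should worry you? It is the one where you went home. Both proteins belong to lattices spread through the cytoplasm, yet after this fixation a night's delay can make them appear as rings. We suspect they shift because they are incompletely fixed, but nobody has proved it. Could you leave the cells in buffer and stain tomorrow instead? No, because that wait makes rings too.

So start in the morning. Fix for half an hour in 4% paraformaldehyde, wash, permeabilize for half an hour in 0.5% Triton, and do three five-minute blocking washes. Then comes the part to remember: give the primaries one hour at room temperature, right away. Wash, give the secondaries an hour, wash, and mount.

The data behind this are sparse, and other groups' experience is mixed, so test it. Make some cells wait overnight before staining. Image the equator without saturation, skip the nucleus, and divide mean edge brightness by mean interior brightness. Prompt cells should give roughly one. If waiting pushes that up, your schedule drew those circles.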